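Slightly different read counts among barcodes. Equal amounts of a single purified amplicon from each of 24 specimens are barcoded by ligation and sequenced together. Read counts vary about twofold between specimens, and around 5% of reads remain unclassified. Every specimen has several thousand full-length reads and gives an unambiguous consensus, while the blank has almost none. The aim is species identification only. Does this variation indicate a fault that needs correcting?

No, this is a good run and nothing needs correcting. A twofold spread across 24 ligation barcodes is normal, and comes from small differences in quantification, pipetting, end preparation and ligation efficiency. Around 5% unclassified is also ordinary, because some molecules miss a barcode or have one that is read too poorly to assign. I would leave the demultiplexing settings alone, since loosening them risks putting reads in the wrong specimen.

A reliable consensus usually needs only around a hundred good reads, so even your lowest specimen has far more than enough. The almost empty blank is reassuring too, as a handful of reads there is expected from occasional barcode misassignment.

You can go straight on to identification:

- Trim the primers from each consensus, because those bases reflect the primers rather than the specimen.
- Search with BLAST against GenBank and a curated database suited to your marker, such as BOLD for animal COI or UNITE for fungal ITS.
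- Look for high identity across nearly the whole sequence and a clear gap to the next species, giving most weight to vouchered or type material.
- For a protein-coding marker, check that it translates without frameshifts or internal stops, using the appropriate genetic code.

If two species match equally well, report the genus or add a second marker, since more reads will not separate them. For future batches, keep the same protocol. With this much spare depth, you could run more specimens together or stop the run earlier.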